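Reading quickly, I would take a higher ALPS index to mean more water moving along the brain's vessels. But nerve fibres crossing in the same direction add to that MRI signal, and the usual maps hide them. My general note is that a group difference can come from any ingredient of a score, including one nobody meant to measure.

Now for my own job.

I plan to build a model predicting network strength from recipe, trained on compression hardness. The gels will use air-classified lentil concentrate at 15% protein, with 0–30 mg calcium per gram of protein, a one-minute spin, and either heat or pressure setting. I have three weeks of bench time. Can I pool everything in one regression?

My response variable has an unintended ingredient too, and a regression will assign its effect to whichever treatment carries it. Voids are my crossing fibres, except that they pull the score down. The model would probably learn that calcium plus heat ruins the network.

Calcium can set the suspension into a weak gel that keeps air through the spin, after which heat grows the bubbles and pressure shrinks them. So I won't pool hardness alone. I'll reserve gel from every treatment for cross-section photographs and storage modulus at 1 rad/s in the linear range, then fit modulus and hardness separately. Wherever hardness drops, modulus holds and voids increase, I'll record suspected defects and make no claim of network weakening.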